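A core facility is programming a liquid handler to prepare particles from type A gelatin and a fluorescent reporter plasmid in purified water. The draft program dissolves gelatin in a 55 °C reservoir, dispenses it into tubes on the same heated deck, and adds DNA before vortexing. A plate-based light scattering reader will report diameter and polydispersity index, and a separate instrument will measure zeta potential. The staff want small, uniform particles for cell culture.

Insert a step that brings both liquids to 37 °C before the DNA is dispensed. The reason follows from how each reading arises.

1. The reader infers diameter from diffusion, so it reports how the chains assembled when positive gelatin met negative DNA. Hot, flexible gelatin might seem the better wrapper, yet assembly at 55 °C gives particles roughly twice as large or more, with a much wider spread. Gelatin loses its helices above about 40 °C, which may explain this, although that is unproven.

2. Dissolution and assembly therefore need separate temperatures. Dissolve at 55 °C in purified water near pH 6, without salt, then equilibrate at 37 °C. Check the liquid itself. Room temperature also beats hot mixing, and its disadvantage against 37 °C is uncertain.

3. With equal volumes, the mass ratio R equals the ratio of concentrations. Hence gelatin concentration = R × DNA concentration, and 100 µg/mL plasmid needs 3 mg/mL gelatin for 30:1. Dispense DNA into gelatin and vortex at maximum speed for one minute.

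4. Raising R moves the zeta potential from negative toward positive. Near zero, repulsion fails and diameter spikes, so interpolation is unsafe. Screen 20:1 to 100:1 and select a measured point slightly off neutrality, with a diameter of 150–200 nm and a polydispersity index near 0.2.

5. Heating and chilling finished complexes is thought to gel them, avoiding crosslinkers that could bond to DNA. For use in medium, program four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C.

6. Size alone cannot reveal how many particles survive. Use nanoparticle tracking to divide the count after four hours in 37 °C medium by the starting count, including an uncycled control. Expect better survival with cycling, though over half may still disappear.

These settings rest on narrow evidence, so repeat the temperature and ratio screens for your gelatin and any buffer.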